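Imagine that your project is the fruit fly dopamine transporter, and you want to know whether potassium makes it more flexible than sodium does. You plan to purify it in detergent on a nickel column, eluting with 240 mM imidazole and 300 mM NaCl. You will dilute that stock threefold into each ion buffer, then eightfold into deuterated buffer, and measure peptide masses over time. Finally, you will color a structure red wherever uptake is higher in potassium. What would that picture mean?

Read hastily, it could credit potassium with red patches that depend on how you prepared the sample, and it could leave protected regions blank.

Follow the elution buffer through. During equilibration you still have 80 mM imidazole and 100 mM NaCl from the stock. During labeling you have 10 mM and about 12 mM. You may object that both tubes get the same dose. But subtraction removes equal effects, and an equal dose can affect two states differently.

A relative of your protein, the human serotonin transporter, makes the point. In detergent with potassium, samples containing imidazole exchange more in several regions. With sodium, they scarcely differ from samples without it. Imidazole itself, residual sodium and sample handling are all candidates, and imidazole is the front-runner. For the fly protein, this is a behavior to anticipate and test.

Here is how. First, set aside some eluate, and dialyze the remainder in two portions, one against each ion buffer. Second, prepare three samples per ion: the diluted eluate, the dialyzed protein, and the dialyzed protein with pH-matched imidazole returned to 80 mM. Third, label them all with the same eightfold dilution, in triplicate, at two or three times. Fourth, make comparisons within each ion, using your own replicate scatter as the yardstick. Diluted against dialyzed asks whether preparation matters. The add-back asks whether imidazole is enough to explain it. Do this in both ions, since sodium alone would give the serotonin transporter a clean bill of health.

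Could you skip all this and erase the suspicious regions? You would risk erasing biology. In the serotonin transporter, extracellular loop 3 and intracellular TM12 lie within the affected regions and still respond to potassium after dialysis.

Dilution becomes acceptable for later work if both ions pass the check. Until then, color your structure from the dialyzed pair alone.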